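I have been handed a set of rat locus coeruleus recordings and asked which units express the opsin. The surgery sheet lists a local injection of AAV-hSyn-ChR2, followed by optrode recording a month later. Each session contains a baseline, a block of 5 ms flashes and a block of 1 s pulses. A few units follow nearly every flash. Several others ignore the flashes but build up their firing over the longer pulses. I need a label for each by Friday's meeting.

Light can raise a unit's firing by opening channels in its own membrane or by driving other cells that excite it. A weak photocurrent charges the membrane slowly, so either route can produce late, scattered spikes. I need to know whether the second route is open here.

If expression were restricted to noradrenergic cells, I would accept a consistent rise during long pulses, because those cells appear to inhibit their untransduced neighbours. Insisting on tight locking would then throw away weak expressers. Findings on that differ between labs, so I would check it in the preparation at hand.

But the sheet says hSyn, which is a pan-neuronal promoter. Glutamatergic neurons around the nucleus can carry the opsin too, and a gradual rise could easily be synaptic. The conventional timing rules are right for these recordings, and I will proceed as usual.

1. I will check isolation and baseline stability, and set aside poorly sorted units.
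2. I will fix my limits before classifying anything, starting from latency below about 5 ms, jitter below about 1 ms and a spike on most flashes.
3. From the 5 ms block, I will calculate each unit's median first-spike latency, the standard deviation of that latency, and its spike probability against matched baseline windows.
4. I will tag units that pass every limit, provided their evoked and spontaneous waveforms match.
5. I will list units that rise only during the 1 s pulses as light-modulated but untagged. I may miss some weak expressers, but these data cannot separate them from synaptic followers.
6. I will ask for histology to map the expression, and for opsin-free recordings to check light artefacts.

My summary will also say that a tag with this promoter indicates opsin expression alone. Calling a unit noradrenergic will take separate evidence.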